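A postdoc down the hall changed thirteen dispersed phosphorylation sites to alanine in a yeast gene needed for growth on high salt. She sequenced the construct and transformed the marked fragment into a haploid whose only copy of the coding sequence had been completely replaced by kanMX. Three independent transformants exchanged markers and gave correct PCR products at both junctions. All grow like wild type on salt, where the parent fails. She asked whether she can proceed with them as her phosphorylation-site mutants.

She can proceed. Dispersed substitutions are at risk during integration when the cell holds wild-type coding sequence that recombination or repair can use, as in a heterozygous deletion diploid. In that setting, correct markers and junctions can conceal a partly restored gene. Her recipient was a haploid with the entire coding sequence removed, so the incoming fragment was the only source of the gene. The sequenced construct, marker exchange, and junction PCR are reasonable evidence that she has the intended allele, and there is no reason to rebuild it on a plasmid.

The remaining work is the ordinary characterization of a mutant.

1. She should streak the three transformants to single colonies, confirm their markers, and freeze them. Agreement among independent isolates makes an unrelated mutation an unlikely explanation for their growth.

2. She should spot serial dilutions on plates with and without salt, alongside the deletion parent and a strain with the wild-type gene integrated with the same marker. This controls for effects of the marker and shows that the assay detects loss of function.

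3. She should check that phosphorylation fell. For each immunoblot lane, she should divide the shifted signal by the protein's total signal, then divide by the same fraction for wild type on that gel. At least three independent samples are needed. The shift is only a proxy, and a remaining shift could reflect other sites.

4. She should look for defects that colony growth would miss by following the kinetics of the salt response, examining the protein's localization, and testing backgrounds that disable parallel pathways.

Her present reading of the plates stands: phosphorylation at these thirteen sites is unnecessary for growth under the salt conditions tested. She should word the claim that way, because unmapped sites may still matter and other conditions may reveal a role.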